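When you age walruses from images using the ratio of tusk length to snout size, one sharp frontal or side view seems enough for an objective answer, with small errors falling equally either way. Yet remeasuring on an equally good or better frame changes about a third of eight-class age assignments. Changes go both ways, but animals first placed in the 4–5, 6–9 and 10–15 year classes tend to come out younger in the first still.

A tilted tusk looks shorter, so unnoticed tilt is the likely reason for this young skew. Measurement noise combined with a preference for frames showing longer tusks could also produce it.

The effect holds for herds of mostly female and young Pacific walruses in aerial video at about 1 cm per pixel. It isn't established for higher-resolution stills, views from cliffs or ships, or male-dominated herds. One acceptable still gives stable assignments for two-year-olds, and for animals it places in the broad 0–2 or 6+ year groups.

Whatever the cause, pool ages into 0–2, 3–5 and 6+ years when your question allows. This sacrifices juvenile detail but cuts disagreement between frames to about one in twenty. Roughly three in ten animals first placed at 3–5 still move up to 6+, though that rate is only loosely known.

Record video, compare many frames per animal and measure the most perpendicular view. This takes longer, but about half of animals can be aged only by looking beyond a single overhead frame. Even when a still looks acceptable, expect to find a better view about half the time. The best frame doesn't guarantee the true age, because tusk ratios of 4–5 and 6–9 year olds overlap by about half.

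Before relying on single stills, run a check on about 40 animals. Measure the first acceptable frame twice and an independently chosen best frame once, blind and in shuffled order. If differences between frames are no larger than those between repeats of the same frame, one still will do for animals that show an acceptable view. If they are larger but symmetric, average several good frames or pool classes. If best-frame ratios are consistently higher, search frames for every animal. Where you have only single stills, pool classes, report the probable young skew and don't read a small excess at 3–5 years as strong recruitment.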